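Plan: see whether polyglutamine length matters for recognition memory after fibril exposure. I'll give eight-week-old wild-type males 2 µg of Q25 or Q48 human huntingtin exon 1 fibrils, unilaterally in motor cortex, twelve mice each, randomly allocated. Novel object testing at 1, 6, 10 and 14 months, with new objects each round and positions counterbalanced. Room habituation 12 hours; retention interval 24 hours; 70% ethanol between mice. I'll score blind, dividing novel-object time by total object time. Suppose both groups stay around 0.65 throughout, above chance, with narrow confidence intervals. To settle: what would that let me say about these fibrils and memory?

Your two groups share the surgery, protein mass, ageing and repeated testing, so most influences other than the fibril preparation should cancel. One that might not is movement, since Q48 fibrils in motor cortex could affect exploration more than Q25 fibrils do. However, your ratio removes any general slowing that reduces time at both objects proportionally, and counterbalancing handles a side bias from the unilateral injection. To hide a memory deficit, a motor effect would have to favour the novel object by just the right amount at all four ages, which is implausible. Very little exploration would tend to make the ratios erratic, contrary to your narrow intervals. Reporting total exploration during familiarisation and testing should be enough to address this.

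The other issue is that anything the two fibrils do in common also cancels. Q25 is a normal repeat length, but once assembled into fibrils it cannot be assumed to be inert. Chance performance of 0.5 is also not a healthy baseline. If vehicle-injected mice scored, say, 0.72, both of your groups would have lost about a third of their preference above chance. A score of 0.65 after 24 hours is quite ordinary for healthy mice, so a large shared deficit is unlikely, but a modest one would be invisible. That limits claims about harmlessness without undermining your question about length.

You could say that mice given either preparation retained 24-hour object recognition through 14 months, and that Q48 caused no appreciable impairment relative to Q25 at this dose and site in wild-type males. Give the confidence interval for the group difference to show how large a length effect you can exclude. If you also want to say that fibril exposure leaves memory unchanged, add a vehicle-injected group tested alongside them.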